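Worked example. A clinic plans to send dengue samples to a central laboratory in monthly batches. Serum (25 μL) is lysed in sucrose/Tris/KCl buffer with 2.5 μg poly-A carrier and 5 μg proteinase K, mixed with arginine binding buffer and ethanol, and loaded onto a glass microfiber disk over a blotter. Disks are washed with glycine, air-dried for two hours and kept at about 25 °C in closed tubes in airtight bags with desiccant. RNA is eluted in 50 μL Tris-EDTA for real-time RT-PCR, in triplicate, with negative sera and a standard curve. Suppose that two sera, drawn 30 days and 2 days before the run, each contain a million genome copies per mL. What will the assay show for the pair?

Let's follow the genomes, taking both sera to have been put onto disks when drawn. We start with 25 μL at a million copies per mL, so each tube holds 25,000 copies. Some may stay inside virions or meet serum RNases during lysis, some will pass through into the blotter, and some will leave with the wash. Those losses could be appreciable, but both samples go through the same steps, so we have no reason to expect them to favour either.

The step that differs is 28 extra days on the disk. Could the RNA break down there? Hydrolysis and RNase activity both depend on water and molecular mobility, and we have digested and washed away much of the protein, dried the disk and sealed it with desiccant. We also need only a short stretch of the roughly 11,000-base genome to survive. To lose one cycle, we would have to damage half of all copies within a target of perhaps 100 bases, which means dozens of breaks per genome. That is unlikely in a month of dry storage at 25 °C, although a leaking bag would be another matter.

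Next, could the older RNA stick more firmly to the glass? Both disks have already been dry for days, low-salt Tris-EDTA favours release, and the carrier vastly outnumbers the viral RNA at any strong binding sites. We would expect a similar fraction to stay behind on each. Complete recovery would give 500 copies per μL, or 2,500 in a 5 μL addition, so even partial recovery leaves us well above the detection limit.

We should therefore see two clear positives with essentially the same Ct, roughly within a cycle, and negative sera that stay negative. Both may read below a million copies per mL if the standards bypass extraction, but the 30-day sample should not read materially lower than the 2-day sample.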